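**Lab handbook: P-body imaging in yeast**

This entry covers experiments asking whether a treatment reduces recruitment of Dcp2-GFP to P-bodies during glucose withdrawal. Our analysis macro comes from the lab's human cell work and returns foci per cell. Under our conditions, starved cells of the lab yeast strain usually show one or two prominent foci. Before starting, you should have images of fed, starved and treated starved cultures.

1. Check that segmentation retains large foci in the controls, because inherited size limits may exclude them.
2. Where foci are few and large, make intensity and area primary. Counts can detect starvation yet miss partial inhibition, since a weakened focus still counts once.
3. Divide each cell's mean focus fluorescence by its remaining cytoplasm's mean, which helps correct for expression.
4. Sum focus areas per cell to capture shrinkage.
5. Report the fraction without foci, whose area is zero and ratio undefined.
6. Confirm that milder starvation gives intermediate values, because the limited supporting evidence concerns another protein.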